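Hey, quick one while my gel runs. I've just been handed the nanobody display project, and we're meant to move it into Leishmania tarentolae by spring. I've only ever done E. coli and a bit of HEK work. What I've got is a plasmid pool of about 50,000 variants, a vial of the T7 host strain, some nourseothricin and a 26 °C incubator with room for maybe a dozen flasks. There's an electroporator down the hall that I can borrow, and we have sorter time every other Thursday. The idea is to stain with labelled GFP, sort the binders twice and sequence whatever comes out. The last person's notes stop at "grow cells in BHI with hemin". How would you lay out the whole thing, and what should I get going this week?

Pilot first, because getting 50,000 variants into Leishmania is your bottleneck. This week, thaw the cells into BHI with 5 µg/ml hemin at 26 °C, split about 1:10 twice weekly, and freeze stocks. Check your vector's marker: the usual T7-TR host already resists nourseothricin and hygromycin, so you'll probably need bleomycin. The vector also needs a Leishmania signal peptide, surface anchor and epitope tag.

Next, electroporate a known GFP binder, confirm surface staining after tetracycline induction, and plate to count transformants. Tenfold coverage needs 500,000. If you can borrow a Nucleofector 2b, use Lonza's Basic Parasite kit (10⁸ cells, program X-001). Adding Cas12a to your strain to cut the integration site takes weeks, but together these can give a million transformants per cuvette in L. mexicana. Yours may differ, so recount. If you still get only hundreds or thousands per cuvette, pre-enrich by phage or E. coli display.

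Then transfect, select for about two weeks and freeze backups. Stain with roughly 100 nM GFP, sort, regrow for a fortnight and re-sort at 10 nM. Sequence the input and both rounds.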